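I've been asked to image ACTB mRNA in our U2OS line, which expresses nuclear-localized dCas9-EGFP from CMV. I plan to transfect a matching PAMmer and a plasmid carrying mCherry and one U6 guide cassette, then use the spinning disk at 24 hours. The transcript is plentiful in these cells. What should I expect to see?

Too little target is the obvious worry, but ACTB is abundant. What bothers me more is a strongly expressed protein whose location is meant to tell me something. In great excess, a component can outrun whatever normally confines it. In brain organoids, prolonged activation of a cAMP-making enzyme changes cell fate whether it sits in cilia or cytosol, possibly because production overwhelms the separation between them.

My dCas9 needs a guide to follow mRNA outward, and most will probably go without. I could get bright nucleoli and no cytoplasmic labeling, and wrongly blame the spacer.

One cassette can be too little even for ACTB, so I'll build six in tandem, each with its own U6 promoter, spacer, scaffold and terminator. If possible, I'll also use Tet-On dCas9, starting near 1 µg/mL doxycycline and titrating until nuclei are visible and the cytoplasm is dark without guide.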